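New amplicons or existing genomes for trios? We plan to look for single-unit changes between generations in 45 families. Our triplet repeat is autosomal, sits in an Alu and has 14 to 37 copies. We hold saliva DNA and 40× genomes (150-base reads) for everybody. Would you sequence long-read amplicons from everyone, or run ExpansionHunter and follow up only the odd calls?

Best answer: Selective follow-up assumes that errors announce themselves. When one of two things is much harder to observe, missing it can produce a perfectly tidy result.

Your longer alleles fill most of a read and have repetitive flanks, so they probably get too few reads crossing them. A missed one can pass as a homozygote and never reach your follow-up list, taking any mutation with it. Miscounts could also mimic mutations, and you can't assume that ExpansionHunter errs only downwards.

Sequence everyone. At such a repeat, short-read calls can conflict with long-read amplicons in most people with longer normal alleles. Keep the genomes for tracking SNP haplotypes, prime in unique sequence, and get roughly 3,000 spanning nanopore reads each. Basecall parents and children with the same model. Depth alone won't guarantee single-unit accuracy, so verify a subset by fragment analysis before reporting exact changes.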